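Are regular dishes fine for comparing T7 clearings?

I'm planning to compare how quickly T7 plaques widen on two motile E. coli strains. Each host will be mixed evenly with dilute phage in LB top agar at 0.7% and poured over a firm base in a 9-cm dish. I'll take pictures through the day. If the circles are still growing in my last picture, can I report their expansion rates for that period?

Yes, regular dishes are fine for this.

The experiment that needs more space is one where bacteria start from a point and migrate through rich swim agar into virulent phage. That produces a widening sector whose sides typically come back together, with a narrow infection continuing at the front. A 9-cm dish can cut the process short and make the widening look permanent.

Your cells are seeded throughout 0.7% top agar. Although the strains are motile, they grow there as a nonmigrating lawn, so you have no traveling bacterial front and no flanks to rejoin.

Use the same cell density, overlay volume and temperature for both hosts. Pick isolated plaques well away from the wall, measure their radii in each picture, and fit radius against time over a shared interval in which growth is roughly linear. Stop following any plaque that touches a neighbor, and use independently prepared plates as replicates. Keep your 9-cm dishes and report the slopes together with the interval measured.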